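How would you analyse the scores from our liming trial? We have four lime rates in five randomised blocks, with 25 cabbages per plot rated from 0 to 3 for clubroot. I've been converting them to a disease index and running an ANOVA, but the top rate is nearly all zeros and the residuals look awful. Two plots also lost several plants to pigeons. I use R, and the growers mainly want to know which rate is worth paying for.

I'd analyse the individual plant scores with an ordinal mixed model, which handles both the pile of zeros and unequal plant numbers.

1. Use one row per plant, with score as an ordered factor, rate and block as factors, and a unique plot ID. With the ordinal package, fit clmm(score ~ rate + block + (1 | plot), data = d). The plot term stops plants counting as independent replicates.
2. Treat pigeon losses as missing and keep both plots. Plants killed by clubroot should score 3.
3. Test rate by comparing models with and without it, then use emmeans to compare neighbouring rates, with confidence intervals.
4. Check the conclusion by analysing plants scoring 2 or 3 versus the rest, using a beta-binomial model in glmmTMB. This is also the fallback if the ordinal fit struggles. If a rate has no cases, expect huge standard errors and use brms with weakly informative priors.

For growers, plot the percentage of badly clubbed plants against cost per hectare, including spreading. Each step up pays if the extra marketable heads are worth more than the extra lime. Without yield data, give the break-even number of heads, which is the extra cost divided by the net value per head. Include the soil pH achieved, since other soils will need different amounts to reach it.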